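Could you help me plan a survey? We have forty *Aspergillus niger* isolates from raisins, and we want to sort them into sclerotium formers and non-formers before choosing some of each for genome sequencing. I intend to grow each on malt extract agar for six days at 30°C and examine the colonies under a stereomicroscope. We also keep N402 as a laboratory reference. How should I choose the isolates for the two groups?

Change the plates before you choose, because your groups will only be as good as the scoring. Plain malt extract agar can leave a capable strain without sclerotia, so you could pay to sequence false non-formers. Most wild *A. niger* strains form at least some when that agar contains 1% Triton X-100.

1. Pour malt extract agar with 10 mL Triton X-100 per litre, plus matching plates without it. Keep to this base, since in bench experience the detergent does not work in minimal or complete medium.
2. Collect conidia from seven-day cultures in 0.9% NaCl with 0.02% Tween 80, and filter the suspensions.
3. Spread about 25–100 conidia on each 9 cm plate, at a similar density for every isolate. Plating 100 µL of a suspension at 500 conidia/mL gives about 50.
4. Put N402 on the same medium batch in every run. It forms sclerotia on all sides of its colonies on the Triton plates, so it shows whether induction worked. If it stays bare, try potato dextrose or oatmeal agar with 1% Triton, and hold off classifying isolates until it responds.
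5. Incubate at 30°C with consistent lighting. Examine on day 6, then on day 14 for late formers.
6. Record colony size and sclerotia per well-separated colony on both media. Do about three independent runs, because induction varies between experiments.

Sort the isolates into those that form sclerotia without detergent, those that form them only with it, and those that form none on either medium. Set aside any negative isolate that grows poorly on Triton, since its zero may reflect detergent sensitivity.

For sequencing, contrast consistent responders with isolates that grew well but stayed bare in runs where N402 responded, and call the trait Triton-induced sclerotium formation.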